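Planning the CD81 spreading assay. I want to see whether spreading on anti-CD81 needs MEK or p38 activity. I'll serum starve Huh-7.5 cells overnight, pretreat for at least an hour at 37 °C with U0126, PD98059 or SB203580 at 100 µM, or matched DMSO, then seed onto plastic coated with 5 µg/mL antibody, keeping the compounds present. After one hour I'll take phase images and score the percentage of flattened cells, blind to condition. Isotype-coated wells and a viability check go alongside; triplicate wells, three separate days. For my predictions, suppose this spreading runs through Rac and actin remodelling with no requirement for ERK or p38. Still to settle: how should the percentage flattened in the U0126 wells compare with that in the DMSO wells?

An unchanged count would be uninformative if U0126 failed to inhibit MEK, so that is worth considering first. It enters cells readily and usually suppresses ERK phosphorylation at around 10 µM. You are using ten times that, with an hour of pretreatment and continued exposure, so inadequate inhibition is very unlikely. Under your assumption that ERK is unnecessary, the degree of inhibition would not change the prediction anyway.

The opposite concern is more credible. At 100 µM, U0126 can act beyond MEK1/2, including on MEK5 and mitochondrial metabolism, and a viability check would miss a sublethal slowing of spreading. To lower your score appreciably, though, those effects would have to impair Rac-driven actin assembly enough to keep responsive cells round for the whole hour. Exposure lasts only about two hours, hepatoma cells in ordinary glucose-containing medium can sustain ATP through glycolysis, and a flattened-or-round score is fairly tolerant of modest changes in spreading rate. A small reduction is possible, but a large one is not what I would predict. Your matched DMSO wells account for the solvent.

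I would expect the percentage flattened with U0126 to be about the same as with DMSO, with both well above the isotype background. A phospho-ERK blot from parallel cells would document that spreading persisted while the pathway was blocked. If you do see a drop, repeat at about 10 µM and with an unrelated, more selective MEK inhibitor before attributing it to MEK.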